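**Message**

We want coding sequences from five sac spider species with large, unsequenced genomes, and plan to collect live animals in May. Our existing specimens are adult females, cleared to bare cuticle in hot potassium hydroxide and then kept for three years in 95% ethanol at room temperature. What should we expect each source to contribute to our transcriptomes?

**Reply**

Replacing preserved samples with fresh ones can be premature, since a readable fragment often outlasts the rest. Whole spiders kept for years in 95% ethanol can yield thousands of genes, probably because dehydration slows the decay of their RNA. But some RNA must be there when storage begins.

Your specimens were cleared first. Hot alkali dissolves soft tissue and hydrolyses RNA, leaving the ethanol none to protect. Expect no usable transcriptome from those cuticles, and keep them for morphology. The fresh animals should supply thousands of coding sequences. Collect in May as planned, freeze them in liquid nitrogen, and extract and sequence their RNA as usual.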